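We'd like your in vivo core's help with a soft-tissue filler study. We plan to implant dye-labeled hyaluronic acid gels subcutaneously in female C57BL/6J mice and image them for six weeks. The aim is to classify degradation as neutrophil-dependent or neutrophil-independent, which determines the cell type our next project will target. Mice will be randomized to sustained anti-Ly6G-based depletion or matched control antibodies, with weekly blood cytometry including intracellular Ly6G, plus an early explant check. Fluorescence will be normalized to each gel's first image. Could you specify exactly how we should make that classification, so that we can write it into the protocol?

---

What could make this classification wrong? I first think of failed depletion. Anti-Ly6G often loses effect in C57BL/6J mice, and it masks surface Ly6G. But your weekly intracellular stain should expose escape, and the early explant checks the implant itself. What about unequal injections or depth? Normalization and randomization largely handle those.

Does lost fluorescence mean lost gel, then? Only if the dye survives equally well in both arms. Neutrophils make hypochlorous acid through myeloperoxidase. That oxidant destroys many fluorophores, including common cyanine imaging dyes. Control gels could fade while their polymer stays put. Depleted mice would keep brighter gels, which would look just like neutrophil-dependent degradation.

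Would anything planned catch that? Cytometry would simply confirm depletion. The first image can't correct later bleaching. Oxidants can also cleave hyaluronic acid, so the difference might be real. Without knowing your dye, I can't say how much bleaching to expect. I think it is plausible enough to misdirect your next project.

Assaying polymer in a few explants would settle that.

What if the curves match instead? Calling that independence assumes degradation slows in proportion to neutrophil number. But antibodies leave survivors, and an implant keeps recruiting them. A small remainder might supply enough oxidant to cleave the gel at nearly normal speed. Cytometry could then show excellent depletion while neutrophils still did the work.

So I would also test function. Add gp91phox-deficient females on the same background, whose phagocytes lack the oxidative burst, and compare time to half signal against matched controls.

Write the rule this way. A clear delay with depletion supports neutrophil dependence. Unchanged degradation is unresolved, whatever the depletion percentage. Gel persistence in the deficient mice shows dependence on the oxidase and keeps neutrophils as a candidate target, although macrophages share that enzyme. Normal degradation there too argues against a neutrophil oxidative mechanism. The antibody arms alone never earn the label neutrophil-independent.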